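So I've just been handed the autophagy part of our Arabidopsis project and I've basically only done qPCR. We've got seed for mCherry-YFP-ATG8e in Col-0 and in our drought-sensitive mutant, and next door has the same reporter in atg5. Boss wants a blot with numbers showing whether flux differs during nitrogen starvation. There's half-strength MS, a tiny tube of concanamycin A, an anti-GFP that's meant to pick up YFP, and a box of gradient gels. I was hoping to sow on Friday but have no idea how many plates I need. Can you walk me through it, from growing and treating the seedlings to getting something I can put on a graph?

Use a cleavage assay. Autophagy delivers the reporter to the vacuole, where fairly stable free YFP is released, so the proportion of free YFP reports flux.

1. Sow 12 plates on Friday, four each of Col-0, your mutant and atg5, with about 60 sterilised seeds per plate on half-strength MS with 1% sucrose. That covers a pilot and one experiment. Repeat on two more dates with two plates per line.

2. Stratify for two or three days at 4°C, then grow vertically for seven days at 22°C in long days. Order nitrogen-free MS now, since yours presumably contains nitrogen.

3. Rinse seedlings and move 20 to 30 per well into six-well plates containing 3 mL of liquid medium with or without nitrogen, keeping sucrose and light matched. Pilot 0, 24 and 48 hours, and choose a time when Col-0 cleavage is still rising.

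4. Blot dry, weigh and freeze in liquid nitrogen. Grind, add about 3 µL of 2× reducing Laemmli buffer per mg, heat at 70°C for ten minutes and spin. Boiling can fragment mCherry and add confusing bands.

5. Run 10 to 15 µL on your gradient gels, keeping each replicate on one gel. Transfer to 0.2 µm membrane, record a Ponceau stain and probe with anti-GFP. Expect the full reporter near 70 kDa and free YFP near 27 kDa. Free YFP should rise in starved Col-0 and stay low in atg5. Check near 54 kDa in the pilot too, since mCherry and YFP might stay joined after losing ATG8e.

6. From unsaturated images, subtract background and divide free YFP by the total of all reporter bands in that lane. If a 54 kDa band rises in starved Col-0 and stays low in atg5, include it in the numerator. Plot each independent sowing as a point, by genotype and treatment. The interaction in a two-way ANOVA, with sowing as a block, tests whether your mutant responds differently from Col-0.

Save the concanamycin A for confirmation by microscopy, since it inhibits the vacuolar breakdown your blot measures. After 1 µM for about eight hours, alongside a DMSO control, starved roots should show vacuolar puncta in Col-0 but hardly any in atg5.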